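Disabling a process often leaves a remainder large enough to matter. Neuroscientists restrict a tracer's receptor to chosen neurons, so that other labelled cells can be counted as their inputs. Yet slight receptor leakage apparently admits tracer directly to bystanders, inflating local connectivity.

Electrophysiologists replace chloride with bulky gluconate to silence an anion current in neutrophils. Gluconate still passes through the channel, however, inflating the small cation currents being measured. Both methods mistake less for none.

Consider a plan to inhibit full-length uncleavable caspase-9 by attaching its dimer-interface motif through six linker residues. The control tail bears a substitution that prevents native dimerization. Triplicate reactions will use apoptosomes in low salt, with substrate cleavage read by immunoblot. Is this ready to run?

Here too, an unverified zero sits where a remainder could count. Like gluconate, the mutant tail is a poor substitute in plentiful supply. At an illustrative local concentration of 10 mM, even a 1 mM dissociation constant leaves about 90% of sites capped. Such binding probably explains why this control can inhibit completely, making a specific block appear artifactual. A strongly dimerizing form may also hold its tail more firmly.

The plan therefore needs a scrambled control first. Retain the linker and composition, but move the key contacts out of register. Compare unfused, native-tail and scrambled enzymes at equal concentrations on apoptosomes in the same buffer, and accept specificity when the native tail inhibits and the scramble retains unfused activity.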